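Ribosomal gene trees are meant to tell us which genus a lake bacterium belongs to. I have been reading how they fail: close genera differ at so few bases that small errors in the reference alignment can misplace a sequence. Resampling and changing algorithms cannot expose this, since they inherit the alignment. What I take from it is that agreement leaves any shared assumption untested.

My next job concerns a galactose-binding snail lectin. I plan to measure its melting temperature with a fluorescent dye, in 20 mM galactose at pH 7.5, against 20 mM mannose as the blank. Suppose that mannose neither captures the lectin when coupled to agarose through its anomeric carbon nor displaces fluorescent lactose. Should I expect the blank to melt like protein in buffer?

My two grounds for saying yes rest on one assumption, so they could fail together. The resin and the displacement assay are my two algorithms, and my alignment is the belief that every pocket resembles the lactose site. A separate pocket that surrounds the anomeric hydroxyl would reject the resin and leave lactose undisturbed. Free mannose could fill it and would probably raise the melting temperature, so subtracting the blank would understate stabilisation by galactose.

For this protein that is only a suspicion, but I can't predict a flat blank, because a sugar negative in both tests may bind as strongly as the known ligand. Unlike an alignment, this can't be repaired by reanalysis. I'll measure free mannose, galactose and two other candidate blanks by calorimetry, starting with 50 µM lectin and 20–50 mM sugar in the syringe. Then I'll calculate [sugar]/(Kd + [sugar]) at 20 mM and accept only a blank with negligible occupancy.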